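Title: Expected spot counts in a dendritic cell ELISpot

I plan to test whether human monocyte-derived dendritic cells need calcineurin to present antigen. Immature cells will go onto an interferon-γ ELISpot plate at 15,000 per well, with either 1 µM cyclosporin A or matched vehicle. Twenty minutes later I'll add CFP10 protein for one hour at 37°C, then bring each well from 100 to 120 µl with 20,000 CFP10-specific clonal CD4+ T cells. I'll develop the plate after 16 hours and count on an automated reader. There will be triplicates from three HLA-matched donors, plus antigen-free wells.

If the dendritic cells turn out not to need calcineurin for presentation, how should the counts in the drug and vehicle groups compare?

If the dendritic cells do not need calcineurin, they will process CFP10 and display its peptides equally well in both groups. Equal presentation only gives equal spot counts, however, if the T cells are equally able to respond, so it matters where the cyclosporin is when they arrive.

There is no wash in this protocol. Going from 100 to 120 µl lowers the drug only from 1 µM to about 0.83 µM, and the T cells then sit in it for the whole 16 hours. Interferon-γ transcription after T cell receptor engagement depends strongly on calcineurin and NFAT, and cyclosporin typically inhibits it at roughly tens of nanomolar. You would be at least tenfold above that, with a drug that enters cells well before they begin secreting cytokine. The vehicle wells have no such block, and the antigen-free wells cannot reveal it because their T cells are not being stimulated.

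To ask about the dendritic cells, treat and pulse them in a separate vessel, wash them thoroughly, and then plate equal numbers with the T cells. Cyclosporin is lipophilic and can leak back out of washed cells, so include treated, washed dendritic cells loaded with the cognate peptide, which bypasses processing. Also test whether they suppress the clone's response to untreated, antigen-pulsed cells in the same well, which would indicate carryover. Knocking down calcineurin in the dendritic cells alone would avoid drug transfer altogether.

As the experiment stands, expect far fewer spots with cyclosporin than with vehicle, probably close to the antigen-free background in all three donors, even though presentation is entirely normal.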